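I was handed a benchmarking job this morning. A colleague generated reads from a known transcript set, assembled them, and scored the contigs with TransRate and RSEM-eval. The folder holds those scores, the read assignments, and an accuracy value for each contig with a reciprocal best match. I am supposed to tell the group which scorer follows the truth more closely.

My instinct is to run two Spearman correlations and finish. But what does a terrible score mean here? A contig might be wrong, or it might be a correct piece of a longer contig that took all its reads. Penalizing that is fair, yet my accuracy column knows nothing about redundancy. If such pieces are common, they could choose my winner for me.

So I'll plot score against accuracy and look along the floor. I'll mark TransRate's minimum and try zero or below for RSEM-eval, then check that the accurate marked contigs really are contained in others and nearly readless.

Should I simply discard them? No, because I would be selecting on the very scores I'm judging, and users do receive those scores. I need two analyses next to each other, one with every matched contig and one omitting anything marked by either tool. Each gets a row count, two correlations with ties averaged, and a paired bootstrap interval for the gap. If the leader changes, I'll tell the group that the ranking hinges on the marked contigs.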